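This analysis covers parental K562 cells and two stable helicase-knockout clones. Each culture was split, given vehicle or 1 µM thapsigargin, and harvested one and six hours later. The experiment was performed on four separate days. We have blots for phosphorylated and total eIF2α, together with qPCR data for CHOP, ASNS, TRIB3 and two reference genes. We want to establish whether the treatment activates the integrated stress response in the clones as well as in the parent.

Blots and target transcripts will be the endpoints. These markers can miss weak activation to which cells have adapted over many passages, and a question about that state would call for an ATF4 translation reporter. Here the stimulus is a full dose of thapsigargin lasting a few hours. That is a strong, acute stress, for which the usual assays are suitable.

1. We will check that the blot exposures are unsaturated, subtract local background, and divide phosphorylated by total eIF2α for each sample. The one-hour harvest will be the main phosphorylation endpoint, because feedback can reduce the signal later.
2. We will divide each treated sample's ratio by that of the vehicle sample from the same line, time and day, then take the base-2 logarithm.
3. For qPCR, we will inspect melt curves and negative controls and confirm that treatment leaves the reference genes stable. The six-hour harvest will be the main transcript endpoint, allowing time for mRNA to accumulate.
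4. We will calculate ΔCt as target Ct minus mean reference Ct, and ΔΔCt as treated ΔCt minus matched vehicle ΔCt. Provided amplification efficiencies are near 100%, fold induction is 2^(−ΔΔCt).
5. We will average technical wells and treat days as replicates. For each line and marker, we will report the mean log2 fold change with its 95% confidence interval, keeping the clones separate.
6. We will confirm the expected induction in parental cells before interpreting the clones. Any claim that a clone responds differently will rest on a line-by-treatment interaction, fitted on the log scale with day as a block.

A line will be scored as responsive if eIF2α phosphorylation and the target transcripts rise reproducibly over vehicle. If both remain flat in the clones while the parent responds strongly, we will report an impaired acute response to thapsigargin. No further assay is needed to answer this question.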